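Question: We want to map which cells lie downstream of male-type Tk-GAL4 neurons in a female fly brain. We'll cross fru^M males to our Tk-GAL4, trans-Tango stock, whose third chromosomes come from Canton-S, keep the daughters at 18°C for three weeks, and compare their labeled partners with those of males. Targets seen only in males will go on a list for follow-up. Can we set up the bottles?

Best answer: Your list is made by subtraction, which assumes that the starting cells are the same in both groups. The only ground for that assumption is that both carry at least one productive copy of the specifying gene. Genotypes can agree in that respect and still build different things, and anything missing at the start of a comparison can show up as a difference further along.

With a Canton-S third chromosome, your daughters are fru^M/+. Those females have an incomplete set of the male Tk-GAL4 neurons. Fewer starting cells could mean fainter or absent partners, so your list may include targets that are present in females and perfectly able to connect.

Hold off until you've changed the second fru allele. Females with fru^M over the fru^4-40 deficiency match males in the number and gross morphology of these neurons. They have no more FruM-producing copies than yours would, and the reason they do better hasn't been found. Swap a balanced fru^4-40 chromosome into the tracing stock and collect fru^M/fru^4-40 daughters. A fru^FLP chromosome won't serve, because it's only a partial loss of function. Run +/fru^4-40 and fru^M/fru^4-40 males beside wild-type ones. In a pilot, verify five or six starting cells per hemibrain and compare their main projections on a standard brain before scoring any partners.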